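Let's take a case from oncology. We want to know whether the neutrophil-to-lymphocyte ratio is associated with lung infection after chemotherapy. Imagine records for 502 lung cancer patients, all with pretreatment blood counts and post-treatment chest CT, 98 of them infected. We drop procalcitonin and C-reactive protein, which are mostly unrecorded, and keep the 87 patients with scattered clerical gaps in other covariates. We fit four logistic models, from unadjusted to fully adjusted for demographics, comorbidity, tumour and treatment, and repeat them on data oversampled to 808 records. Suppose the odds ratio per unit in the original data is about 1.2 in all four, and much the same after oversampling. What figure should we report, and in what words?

We report the fully adjusted odds ratio of about 1.2, with its confidence interval from the original data: "Each one-unit increase in pretreatment neutrophil-to-lymphocyte ratio was associated with roughly 20% higher odds of lung infection after chemotherapy."

Could keeping the 87 incomplete records have produced this? The gaps would need to be tied to the ratio and infection, or conceal strong confounding, and scattered clerical omissions are unlikely to do either. Moreover, everyone has the ratio and outcome recorded, so the unadjusted model is untouched by the gaps, and it also gives 1.2. We mention oversampling only as a sensitivity analysis, since it adds no new patients, and describe the association as stable across all four models.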